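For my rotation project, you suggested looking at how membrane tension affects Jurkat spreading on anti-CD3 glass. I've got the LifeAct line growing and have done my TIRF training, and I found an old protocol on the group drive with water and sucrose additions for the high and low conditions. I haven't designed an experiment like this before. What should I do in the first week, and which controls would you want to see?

Aim for reproducible baseline spreading, then one pilot.

1. On days one and two, coat glass with 10 µg/mL anti-CD3 overnight at 4°C. Image cells landing at 37°C, every five seconds for ten minutes.
2. On day three, check the protocol's solutions on an osmometer. Adding water to 30% gives about 200 mOsm, and 100 mM sucrose gives about 400. Label conditions by osmolarity, because leukocytes can unfold spare membrane and swell without raising tension. This varies, so it needs checking in Jurkats.
3. On days four and five, compare spreading rate and final area for roughly 20 cells per condition. Switch solutions just before landing, because cells adapt within minutes.

I'd want untreated cells, poly-L-lysine alone for TCR dependence, diluted medium made isotonic with sucrose for dilution effects, and a washout for viability. Osmolarity also changes crowding, so before attributing any effect to tension, measure membrane tether force before and after the switch. Plan that for later, alongside three independent repeats.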